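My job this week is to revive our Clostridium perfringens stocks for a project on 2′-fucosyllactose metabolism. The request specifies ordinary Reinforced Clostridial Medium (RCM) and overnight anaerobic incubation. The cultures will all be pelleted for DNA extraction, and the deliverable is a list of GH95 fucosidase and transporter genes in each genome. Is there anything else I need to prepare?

RCM would matter if I were scoring sugar use. C. perfringens can look negative on 2′-fucosyllactose there yet consume it in yeast-Casitone, so I would retest in that medium and measure sugar loss. Before trying still more media for a GH95 carrier, I would check for both secretion and a fucosyllactose transporter.

These cultures only supply DNA, however, and the gene list doesn't depend on which sugars the cells consume overnight. I'll revive them in ordinary RCM and extract as usual.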